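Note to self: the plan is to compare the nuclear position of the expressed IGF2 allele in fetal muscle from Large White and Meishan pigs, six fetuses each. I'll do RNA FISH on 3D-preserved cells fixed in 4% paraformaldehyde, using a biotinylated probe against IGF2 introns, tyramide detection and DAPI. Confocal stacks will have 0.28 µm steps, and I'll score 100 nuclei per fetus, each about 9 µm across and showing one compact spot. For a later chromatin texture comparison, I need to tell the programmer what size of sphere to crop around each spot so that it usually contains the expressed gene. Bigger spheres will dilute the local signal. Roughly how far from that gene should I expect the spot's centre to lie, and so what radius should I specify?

Introns are mostly removed and degraded near where they are transcribed, so your probe should mark the active locus. Released RNA could accumulate elsewhere, but one compact spot per nucleus gives no reason to suspect that, and fits the single expressed allele expected for imprinted IGF2. The gene itself spans only tens of kilobases, so its extent and its nascent transcripts should contribute an offset of perhaps 0.1 to 0.3 µm, taking typical dimensions.

Optical blur is unlikely to add much. A bright spot's centre can be located more precisely than its width, and 0.28 µm steps should allow roughly 0.1 to 0.2 µm axially. Colour misregistration against DAPI is usually of similar size or smaller.

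Tyramide is the less predictable part, because you are imaging a deposit around the probe. Symmetrical spreading would only enlarge the spot, but the radicals attach to nearby proteins, which are unevenly distributed, so the centre can shift as well. I would allow an assumed 0.2 to 0.4 µm for that. These displacements need not point the same way, and together they suggest a typical separation of about 0.3 to 0.5 µm, with some approaching 1 µm.

A 0.5 µm radius would therefore risk missing an appreciable share of genes, and would span only three or four sections, which is little for texture analysis. A 1 µm radius spans about seven sections while taking only about 1% of a 9 µm nucleus. Going to 1.5 µm would more than triple that volume, probably for little gain.

Expect an offset of roughly 0.4 µm and specify a radius of 1 µm, clipped to the nuclear mask so that peripheral spots don't bring in background. I am fairly confident that this will usually contain the gene, though the offset is an estimate that could be out twofold.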